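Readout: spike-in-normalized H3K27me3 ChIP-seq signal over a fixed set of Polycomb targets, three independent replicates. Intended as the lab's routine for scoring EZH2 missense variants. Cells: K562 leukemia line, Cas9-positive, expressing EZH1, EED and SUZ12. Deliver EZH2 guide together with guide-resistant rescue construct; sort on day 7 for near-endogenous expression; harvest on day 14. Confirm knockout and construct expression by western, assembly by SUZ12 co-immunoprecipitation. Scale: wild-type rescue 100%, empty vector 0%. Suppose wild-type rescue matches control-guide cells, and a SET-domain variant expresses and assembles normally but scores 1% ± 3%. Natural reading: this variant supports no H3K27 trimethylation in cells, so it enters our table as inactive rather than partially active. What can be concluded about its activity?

The measurement itself is well protected. Spike-in normalization preserves global losses, expression and assembly are checked, and wild-type rescue matching control cells shows that the construct and timing suffice. With K562 doubling about daily, even the final week dilutes inherited H3K27me3 roughly a hundredfold, so leftover marks should matter little.

The meaning of zero is less secure. Empty-vector cells still contain EZH1, which can assemble with EED and SUZ12 and methylate H3K27, particularly at strong Polycomb targets. Zero therefore represents whatever EZH1 achieves without competition from EZH2. Subtracting it assumes that EZH1 contributes equally when the variant is present.

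Yet this variant assembles normally at near-endogenous abundance, and EZH2 is generally the dominant paralogue in proliferating cells. It can be expected to compete with EZH1 for core subunits and chromatin sites. A truly inactive variant could then score below zero, while a weakly active one could replace the lost EZH1 contribution and land at zero.

The size of this effect could matter. Suppose empty-vector cells retain 20 units of signal against 100 for wild type, and an assembled variant cuts the EZH1 contribution to 5. A dead protein would score about −19%, whereas one contributing 16 units of its own would score about 1%. These figures are illustrative, but nothing supplied excludes them. The ±3% describes precision, and neither the western nor the co-immunoprecipitation establishes which enzyme made the mark.

The variant is thus severely impaired at these targets and gives no net rescue over empty vector, but inactive and partially active remain unresolved. I would enter it as “no net rescue” and add a known catalytically dead, normally assembling EZH2 at matched expression as the routine's reference. Signal reproducibly above that reference would support partial activity, while a match would justify “no detectable activity”.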